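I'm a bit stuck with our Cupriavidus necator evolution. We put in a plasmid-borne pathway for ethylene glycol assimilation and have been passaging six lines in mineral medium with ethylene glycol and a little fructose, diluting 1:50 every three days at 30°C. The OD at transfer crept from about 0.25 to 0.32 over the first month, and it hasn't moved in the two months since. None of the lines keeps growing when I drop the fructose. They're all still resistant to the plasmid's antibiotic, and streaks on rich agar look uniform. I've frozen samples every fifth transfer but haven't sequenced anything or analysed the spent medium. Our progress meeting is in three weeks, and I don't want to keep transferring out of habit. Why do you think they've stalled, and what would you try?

They've probably adapted to the fructose, with too little glycol flux for selection to act on. Resistance only shows that the marker survives. Before the meeting, I'd do three things:

1. Grow the ancestor and all six lines on fructose with no glycol, your current level and, if tolerated, about five times that, since an inefficient new pathway may need extra substrate. Equal yields suggest the glycol contributes nothing at those levels.
2. Run HPLC on spent and uninoculated medium. Untouched glycol points to expression or the first oxidation, while glycolate accumulation indicates a downstream block.
3. Sequence the ancestral and evolved plasmids, since costly pathways often break.

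If glycol helps, use its best concentration, halve the fructose stepwise and transfer 1:10 weekly. If the pathway has broken, integrate it and restart. If it's intact but idle, strengthen the limiting step. Meanwhile, plate about a billion washed cells per line on glycol alone, at both concentrations, to catch rare growers.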